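Rules for recognizing cells are drawn up from a limited range of tissues and ages, and beyond that range they may select strangers. The usual surface definition of a dendritic cell, applied to mouse colon, admits certain macrophages. These are poor at inducing a T cell response that the true dendritic cells support, so the sorted mixture misrepresents their function.

Age can matter as much as place. A genetic tool aimed at the mouse thalamus also marks some cortical neurons at birth, although the mark later disappears for unexplained reasons. Using it for ablation in newborns removes cortical cells too, probably by killing them directly.

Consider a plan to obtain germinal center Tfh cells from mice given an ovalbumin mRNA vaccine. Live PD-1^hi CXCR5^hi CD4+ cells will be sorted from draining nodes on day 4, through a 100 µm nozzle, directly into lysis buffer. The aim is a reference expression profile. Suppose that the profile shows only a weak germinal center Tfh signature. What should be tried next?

The sort applies a mature population's description to a very young response, much as the thalamic tool is trusted in newborns. If earlier helpers pass the gate, they will shape the profile as macrophages shape the colon results, and the vaccine may be wrongly judged to induce poor GC-Tfh cells. There is one practical difference. Colon contains real dendritic cells for a better gate to recover, whereas these nodes may not yet contain the desired cells at all.

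The next experiment should therefore be a time course. During influenza, PD-1^hi CXCR5^hi cells can arise ahead of germinal centers with only the Bcl6 of intermediate PD-1+ CXCR5+ cells, far less than the gate shows later. Evidence from different laboratories is mixed, and the pattern needs testing for this vaccine. Sample days 4, 7, 10 and 14 with constant gates, recording Bcl6 mean fluorescence in naive, intermediate and high populations. Count germinal center B cells and image GL7+ IgD-negative regions in parallel. Repeat the sort when centers are established and high-gate Bcl6 stands well above the intermediate level.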